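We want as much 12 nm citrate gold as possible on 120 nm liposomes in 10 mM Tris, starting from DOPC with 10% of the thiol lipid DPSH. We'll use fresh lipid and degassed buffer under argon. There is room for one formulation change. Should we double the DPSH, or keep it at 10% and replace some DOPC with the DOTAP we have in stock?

Losing thiols to disulfides would be the standard worry, but fresh lipid under argon takes care of that. The real choice is between adding binding sites and improving access to them. Extra sites help only if the partner can arrive, and in low salt a surface fends off anything that shares its charge.

Each DPSH carries a negative phosphate, and at 10% the membrane already repels citrate gold. Doubling it adds to the barrier, so you'd spend more lipid and still have free particles.

Take the DOTAP route, because these thiols can't be relied on to bind citrate gold until the vesicles are positive. Use DOPC:DOTAP:DPSH at 65:25:10 by mass, and look for about +38 mV at pH 7. Start with 100 µL of liposomes at 3 mg/mL added to 220 µL of stirring colloid, roughly 1 mM in gold atoms, for two hours. Then raise the proportion of gold in successive batches, stopping short of aggregation.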